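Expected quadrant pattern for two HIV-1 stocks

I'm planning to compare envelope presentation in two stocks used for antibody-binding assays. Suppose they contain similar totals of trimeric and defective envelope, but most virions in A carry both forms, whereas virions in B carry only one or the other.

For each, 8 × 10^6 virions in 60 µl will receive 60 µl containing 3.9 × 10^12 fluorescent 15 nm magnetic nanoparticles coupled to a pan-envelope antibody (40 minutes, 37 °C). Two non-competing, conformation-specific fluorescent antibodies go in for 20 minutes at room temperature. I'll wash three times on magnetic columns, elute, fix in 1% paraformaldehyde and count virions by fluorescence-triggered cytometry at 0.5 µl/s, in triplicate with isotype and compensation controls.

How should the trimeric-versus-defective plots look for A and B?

The plots will reflect individual virions only if each event is one virion, so the main thing to consider is crosslinking. If nanoparticles or antibodies joined a trimer-bearing virion to a defective one, B would acquire false double positives and start to resemble A.

Your proportions work strongly against that. You have about 500,000 nanoparticles per virion, at roughly 50 nM, so accessible envelope should be coated within seconds to minutes. At about 7 × 10^7 virions per ml, a virion meets another only once every few tens of minutes, as a rough estimate, and few encounters would form a bridge. By then, both partners should have their capture sites largely occupied. The detection antibodies meet the same dilute, coated virions, and free antibody washes away as the column concentrates them. Erasing the contrast would require a large share of events to be clumps, which is unlikely.

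Two separate virions could also cross the laser together. That depends on your elution volume, so run at a dilution where the event rate scales with concentration and the double-positive fraction stays constant. In the other direction, HIV-1 carries only around ten spikes, so some mixed virions will have too little of one form to register. That will trim A's double positives, but with reasonably bright antibodies it should leave a clear difference.

With trimer signal on one axis and defective signal on the other, expect A to show a dominant double-positive population, with some events spilling into the single-positive quadrants. B should show two arms along the axes, one trimer-only and one defective-only, with few double positives. Both may include dim double negatives. The stocks should therefore be readily distinguishable despite their similar bulk totals.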